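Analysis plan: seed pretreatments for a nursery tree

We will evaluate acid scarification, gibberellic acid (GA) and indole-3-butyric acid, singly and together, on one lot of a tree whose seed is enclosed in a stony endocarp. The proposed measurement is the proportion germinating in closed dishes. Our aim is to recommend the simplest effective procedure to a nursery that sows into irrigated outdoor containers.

Container emergence will be the deciding outcome. With stony seed, components that appear useless or harmful in dishes can belong to the best treatment in watered soil, so dish counts alone will eliminate nothing.

Untreated, GA, acid-plus-GA and full-combination groups, plus any other dish leader, will start simultaneously in both settings, with about 70 seeds each from the production lot. After at least two months, we will divide seedlings by seeds sown and compare each simpler treatment with the combination, separately by setting. We will recommend removing a component only where container emergence holds up without it.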